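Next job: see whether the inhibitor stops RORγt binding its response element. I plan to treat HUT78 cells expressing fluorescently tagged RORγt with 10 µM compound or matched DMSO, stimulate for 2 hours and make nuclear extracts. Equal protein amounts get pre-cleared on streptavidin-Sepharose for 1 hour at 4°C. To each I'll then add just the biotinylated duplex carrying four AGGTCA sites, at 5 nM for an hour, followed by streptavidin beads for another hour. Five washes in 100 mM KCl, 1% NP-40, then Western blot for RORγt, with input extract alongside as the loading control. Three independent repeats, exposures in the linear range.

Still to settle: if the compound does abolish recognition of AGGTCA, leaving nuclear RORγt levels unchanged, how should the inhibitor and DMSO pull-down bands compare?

The inhibitor pull-down band should be clearly weaker than the DMSO band, possibly down to a faint residual, while the two input bands should match.

With no competitor DNA in the mix, could RORγt simply stick to the beads or the DNA backbone and fill in the inhibitor lane? To hide the difference, that binding would have to retain nearly as much protein as four recognition sites do, and survive the washes. That is unlikely here. Pre-clearing removes much of the material that sticks readily to streptavidin-Sepharose, and 1% NP-40 discourages further hydrophobic sticking.

As for the DNA, nuclear receptors typically bind their response elements with roughly nanomolar affinity and unrelated sequence with roughly micromolar affinity or weaker. A short duplex at 5 nM offers about 20 nM specific sites, enough for substantial capture. Even counting every overlapping position, it offers only a few hundred nanomolar nonspecific sites at a rough estimate, and other DNA-binding proteins in the extract will compete for those. Only a minority of RORγt should bind that way to begin with. Such weak complexes also dissociate quickly, so five washes in 100 mM KCl should remove most of them. What remains adds a little background to both lanes. It could make complete inhibition look slightly incomplete, but it should not make the bands equal.

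The DMSO lane will therefore contain specifically bound RORγt plus a small background, and the inhibitor lane mainly the background. For each repeat, run both conditions on the same blot, quantify the tagged protein at its fusion size, and divide each pull-down signal by its own input. Then express inhibitor relative to DMSO. If recognition is abolished, that ratio should fall well below one in all three repeats, and the unchanged inputs will show that the drop is not due to having less nuclear RORγt.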